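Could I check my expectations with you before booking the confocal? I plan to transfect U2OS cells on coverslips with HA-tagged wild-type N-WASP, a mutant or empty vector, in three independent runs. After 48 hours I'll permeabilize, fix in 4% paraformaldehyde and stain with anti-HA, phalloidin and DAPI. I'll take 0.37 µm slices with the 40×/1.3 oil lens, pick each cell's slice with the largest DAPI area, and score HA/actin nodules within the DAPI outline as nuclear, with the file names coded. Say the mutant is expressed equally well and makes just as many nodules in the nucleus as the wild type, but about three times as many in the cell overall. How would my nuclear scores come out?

Your nuclear counts per cell should be about equal for mutant and wild type, with essentially none for empty vector. Could the mutant's extra cytoplasmic nodules sit in grooves of the nuclear envelope and inflate its score? They would have to gather in folds that reach your chosen plane. A U2OS nucleus is several micrometres thick, and your optical section is roughly a micrometre or less, so the widest slice largely excludes cytoplasm above and below. Deep folds occupy very little of that slice, so I'd expect only an occasional miscount. The mutant's nuclear share of all nodules will fall to about a third of the wild type's, while the nuclear count holds steady.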